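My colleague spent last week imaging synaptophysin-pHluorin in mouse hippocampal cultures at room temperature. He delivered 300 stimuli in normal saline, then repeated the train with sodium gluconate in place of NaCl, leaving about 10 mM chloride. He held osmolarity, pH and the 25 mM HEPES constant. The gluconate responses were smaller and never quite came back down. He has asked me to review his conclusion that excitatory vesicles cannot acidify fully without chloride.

The conclusion is premature, because holding HEPES constant does not hold its influence constant. Chloride leaving a new vesicle is thought to support glutamate entry, which balances the charge of pumped protons. Without it, the pump may stall early, leaving trapped buffer to decide the final pH. His plateau could disappear with less HEPES or another substitute. Support for this is narrow and the mechanism is inferred, so he should test it as follows.

1. Above all, prepare six salines: chloride, gluconate and non-buffering methanesulfonate, each with 5 and 25 mM HEPES. Run them even if gluconate's calculated buffering looks trivial. Varying HEPES only in normal saline would miss the effect.
2. Change solutions just before recording to limit cytosolic changes. Mark GABAergic boutons with a luminal VGAT antibody and treat them separately, since they may behave differently.
3. Because amplitudes differ, set baseline to zero and the end of the train to one. Fit F(t) = P + (1 − P)exp(−t/τ), leaving P free.
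4. Isolate acidification from endocytosis by rapidly applying pH 5.25 MES saline straight after the train. Image at about 5 Hz and fit the decay of the protected signal. Quench unstimulated boutons to establish background and exchange speed. Expect a control time constant near 5 seconds.
5. If the plateau resists acid, it is internal, although its cause remains open. Define f(pH) = 1/(1 + 10^(1.35 × (7.09 − pH))), calculate q = f(5.6) + P × [f(7.3) − f(5.6)], and obtain pH = 7.09 − log10(1/q − 1)/1.35. A plateau of 0.1 means roughly pH 6.3.

He should credit chloride only with effects that hold across substitutes and HEPES levels. If slowing alone survives, he should write that chloride accelerates acidification and that the plateau depends on buffering. If the plateau survives too, he should investigate retrieval, free calcium and a real need for chloride.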